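Can a population respond strongly while its average stands still? Bacteria can. At a borderline antibiotic dose, light scattered from some cells shows more nucleic acid signal and less protein, while other cells show the reverse. Their mean spectrum suggests that the drug has done little.

Something milder happens in genomics. Evidence that variants disturb a DNA-binding protein in one cell type can vanish among unrelated variants from the rest of the tissue. Whether by opposition or by dilution, merging unlike parts shrinks the effect being sought.

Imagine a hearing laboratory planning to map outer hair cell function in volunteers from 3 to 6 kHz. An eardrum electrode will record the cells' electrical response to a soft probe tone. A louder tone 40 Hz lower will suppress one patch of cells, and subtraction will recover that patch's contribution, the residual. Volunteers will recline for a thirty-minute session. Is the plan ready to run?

The patch is itself a population. Suppression narrows the field, as choosing one cell type does in genomics, but the selected cells may still disagree as the bacteria do. Nearly identical tones select the place where the probe's wave peaks, and there the timing of vibration changes so sharply that neighboring currents largely cancel. Normal listeners might yield blank maps.

No eardrum electrode can read cells individually, so the practical course is to drive the patch in unison. At the chinchilla's round window, close tones near 4 kHz leave a residual about 18 dB below the probe's full response. A suppressor about an octave above the probe leaves one only about 8 dB down, arising at the suppressor's place.

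Whether human eardrum recordings gain as much is unknown, so the laboratory needs a pilot. It should sweep the suppressor from 3 to 6 kHz, set the probe to that frequency divided by 2.1, and plot against suppressor frequency. It should compare this with the original spacing in normal ears, and proceed only with residuals at least 6 dB above noise within the session.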